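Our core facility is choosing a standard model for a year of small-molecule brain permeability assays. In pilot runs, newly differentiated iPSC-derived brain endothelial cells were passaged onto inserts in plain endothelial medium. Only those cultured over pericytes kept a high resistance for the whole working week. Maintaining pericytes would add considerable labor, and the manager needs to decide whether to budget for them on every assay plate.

Settle the plating conditions before committing the budget. The pilot omitted ROCK inhibitor, which can cost monocultures half their TEER and shorten their useful life. Pericytes can reverse that loss, so they may be doing a job that a one-day supplement could do.

1. **Seed with 10 µM Y-27632, even though the cells are fresh.** It helps them attach and spread into a continuous sheet. Seed part of the same pool without it to reproduce the pilot.
2. Remove the drug from both compartments at 24 hours, so pericytes never encounter it.
3. Move half of each set over pericytes. Use endothelial medium throughout, because pericyte medium may not sustain the barrier.
4. Record (resistance − blank resistance) × filter area daily for a week, since duration determines the assay window. Use duplicate inserts from at least three differentiations to cover batch variation.
5. Choose monoculture for paracellular tightness if the treated cells match coculture in peak and stability. Consider paying for pericytes if a useful gain remains.

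This local check matters because the supporting evidence covers little donor diversity. Assays of transcytosis need separate validation.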